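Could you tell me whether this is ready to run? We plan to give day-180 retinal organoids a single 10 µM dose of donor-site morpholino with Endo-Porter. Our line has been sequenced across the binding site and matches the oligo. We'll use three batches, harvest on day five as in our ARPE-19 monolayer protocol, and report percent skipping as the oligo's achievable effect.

Most people would first worry about a variant preventing binding, but your sequencing rules that out.

My concern is that you're estimating a ceiling from one date, chosen for a faster culture. Anything that takes longer to get going will appear to have a lower ceiling, or no response. Brain slices from normal mice show this with prions: on a schedule adapted from slices that overproduce prion protein, they seem undamaged, although their neurons die later.

Your organoids are the slower preparation, probably because penetration and mRNA replacement take time. Day five is likely to make a serviceable oligo look weak.

I'd change the schedule before starting. Skipping in mature organoids can build over weeks. As rough guides from limited evidence, an effective oligo can reach a third of transcripts at week four after one dose, and over half with weekly doses, although yours may give less. Run both regimens for at least four weeks with age-matched control-oligo groups, and record medium changes. If skipping disappoints, add time or doses while holding at 10 µM, since toxicity rises from 25 µM.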